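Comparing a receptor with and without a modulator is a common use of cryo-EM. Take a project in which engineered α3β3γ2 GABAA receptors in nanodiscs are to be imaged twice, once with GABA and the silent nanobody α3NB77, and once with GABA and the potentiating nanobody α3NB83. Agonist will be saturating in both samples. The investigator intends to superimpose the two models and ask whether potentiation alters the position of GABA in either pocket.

The two samples are not equally forgiving. With α3NB77, saturating GABA fills both pockets. With α3NB83, the outcome depends on which component reaches the receptor first. If the nanobody does, the pocket of the β subunit it contacts is closed but displays no GABA, even though the epitope lies elsewhere. Copying both ligands from the α3NB77 model would conceal this difference and make the comparison circular.

The potentiated sample should therefore be made in two stages: preincubation with 200 µM GABA, followed by addition of 5 to 7 µM α3NB83. Prepared this way, the complex shows bound nanobody and agonist in both pockets.

Each pocket must still be assessed individually. Locate all nanobody contacts, including minor ones, then display both pockets at a level that gives strong GABA density in one. A closed loop C is no substitute for that density.

The nanobody is thought to close the loop prematurely, although a blank pocket might also contain disordered GABA. Under either interpretation, base the comparison on the GABA-first sample and include only ligands that are visible in their own maps.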